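An amount found by difference includes everything that contributes to that difference, whatever name we give it.

Exercise physiologists often score a drink's retention as fluid swallowed minus urine passed. Concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel. That water departs as stool but is scored as retained, which flatters the stronger drink.

Anatomists score software that aligns brain sections to an atlas by the gap between landmarks that an expert marks in each. The gap includes the expert's own misplacements, so good software can look poor.

The mechanisms are unrelated, but in each case an unmeasured contribution inflates the named quantity.

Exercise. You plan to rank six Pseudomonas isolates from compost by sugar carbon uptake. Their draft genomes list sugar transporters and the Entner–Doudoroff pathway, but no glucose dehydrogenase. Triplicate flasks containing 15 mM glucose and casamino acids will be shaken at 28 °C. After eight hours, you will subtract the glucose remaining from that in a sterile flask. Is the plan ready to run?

Solution. Uptake is being found by difference, so any other exit from the measured pool will be scored as feeding. Many pseudomonads have such an exit: they oxidize glucose to extracellular gluconate, which keeps all six carbons but escapes the assay. Like stool water or the expert's error, it would swell the score, and the sterile flask cannot reproduce it. The fastest oxidizer could be mistaken for the biggest consumer.

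The plan needs amending. Burkholderia with no annotated glucose dehydrogenase can accumulate much of its glucose as gluconate, so these genomes do not clear your isolates. To find out, sample from inoculation to stationary phase, most often around glucose depletion. Assay glucose and gluconate in each supernatant, and check for 2-ketogluconate. Add their concentrations in mM, and rank the isolates by six times the fall in that sum, which gives mmol of carbon consumed per litre.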